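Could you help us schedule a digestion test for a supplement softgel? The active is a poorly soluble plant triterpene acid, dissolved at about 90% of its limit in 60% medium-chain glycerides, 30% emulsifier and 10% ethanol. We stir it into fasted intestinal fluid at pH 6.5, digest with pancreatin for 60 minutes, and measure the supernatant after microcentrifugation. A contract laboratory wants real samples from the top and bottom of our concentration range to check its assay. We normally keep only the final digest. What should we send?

Your fill has little spare solvent capacity, and most of it is lipid that digests very quickly. Such a fill can lose much of its active to a heavy oil phase and precipitate in the opening minutes of digestion. Some then comes back, so the final digest may lie well above the bottom of your range. The top is likely to occur before digestion, when the active is carried in droplets too fine for your microcentrifuge to remove.

First, map one run using the real fill and your normal pancreatin activity. Withdraw small portions during dispersion and at 5, 10, 15, 30 and 60 minutes, adding an earlier one if the laboratory needs the true floor. The expected pattern comes from a single acidic drug and its salts, so it needs checking for a triterpene.

Second, in the collection run, draw the top sample at the last moment before you add pancreatin.

Third, draw the bottom sample when your map shows the least aqueous active. If you cannot afford the map, choose about 5 minutes into digestion. This timing matters most, so mix the sample with lipase inhibitor immediately.

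Fourth, set aside some of each whole sample and spin the remainder for 15 minutes at 9,800 g and 37 °C. Transfer the supernatants promptly. Look for oil just over the pellet and leave it behind, because even a little would inflate the low value.

Fifth, have the whole samples and supernatants assayed. Express each result as 100 × supernatant concentration / whole-sample concentration, with enzyme and titrant dilution accounted for. Use absolute concentrations if you later compare softgel strengths.

Finally, accept the pair only if the top sample is near its total and the bottom sample is clearly depleted. Otherwise, re-examine the time course and collect again. Describe the results as aqueous concentrations, since they include droplets and micelles and do not establish absorption.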